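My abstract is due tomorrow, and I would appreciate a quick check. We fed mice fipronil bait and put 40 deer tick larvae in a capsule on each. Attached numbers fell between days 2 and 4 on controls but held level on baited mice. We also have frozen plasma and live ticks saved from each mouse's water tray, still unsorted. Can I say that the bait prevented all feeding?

Claiming 100% could turn partial protection into apparent perfection. Microscopy misses many feeders, and dead or newly visible larvae keep counts level while others leave fully fed.

Sort those tray collections tonight and count replete larvae for each mouse. Report 100 × (C − T) / C, where C is the control mean and T is the baited mean. Say how many mice yielded any, since one poor eater can produce every survivor. Keep the fed larvae about eight weeks, then recalculate from molted nymphs. If you cannot sort them in time, leave the percentage out.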